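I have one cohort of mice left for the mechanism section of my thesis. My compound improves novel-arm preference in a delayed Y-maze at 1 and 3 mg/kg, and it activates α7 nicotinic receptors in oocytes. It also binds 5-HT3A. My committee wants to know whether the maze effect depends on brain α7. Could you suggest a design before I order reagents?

Most people would begin by injecting methyllycaconitine, but that could spend your cohort on an ambiguous answer. It penetrates the brain so poorly that 10 mg/kg may leave roughly five of every six α7 receptors available, which is plenty for an agonist. That estimate is tentative and results vary by lab, so test it before committing.

Set aside about four mice per dose to compare vehicle, methyllycaconitine, and NS-6740, matching your planned route and timing. Measure specific α7 radioligand binding in forebrain homogenate, and calculate percent occupancy as 100 × (1 − treated/vehicle). Choose a treatment that comes close to saturation. NS-6740 at 10 mg/kg subcutaneously is the likely candidate.

Confirm that it inhibits your compound's currents in oocytes. It also inhibits 5-HT3A at micromolar concentrations, so examine that overlap and consider α7 knockouts to separate the two.

Give the blocker 10 minutes before your 1 mg/kg dose. Require that it blocks a known α7 agonist without itself changing memory or arm entries. Only with verified blockade would a surviving benefit count against α7.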